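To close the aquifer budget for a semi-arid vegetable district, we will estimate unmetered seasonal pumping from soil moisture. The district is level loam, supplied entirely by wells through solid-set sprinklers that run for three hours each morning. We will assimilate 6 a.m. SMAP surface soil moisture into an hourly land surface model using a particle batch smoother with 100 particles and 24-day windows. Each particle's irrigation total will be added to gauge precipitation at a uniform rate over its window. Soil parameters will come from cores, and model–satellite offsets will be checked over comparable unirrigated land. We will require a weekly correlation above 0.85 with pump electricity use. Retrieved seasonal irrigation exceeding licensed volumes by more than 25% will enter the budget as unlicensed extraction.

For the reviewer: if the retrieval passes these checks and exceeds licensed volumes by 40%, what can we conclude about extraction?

The sprinklers deliver a day's water in three hours, whereas the model spreads it over twenty-four. That uniform rate is a convenient way to assign each particle a total, but it also sets how wet the modelled surface is at 6 a.m. SMAP senses roughly the top five centimetres, which wet quickly and then drain and dry, and it always samples the same point in that daily cycle.

If the sprinklers run just before or during the overpass, the satellite sees the surface near its wettest. A model receiving a steady trickle can match that only by applying more water, so the smoother will favour excessive totals. If watering starts after the overpass, the satellite sees soil that has dried since the previous morning, while the model has been wetted all night, and the estimate should run low. The proposal does not give the start time. Sprinkling also wets leaves and can leave water on the surface, altering the microwave signal if it coincides with the overpass.

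Several other explanations can be set aside. Supply is entirely from wells, so canal water cannot be mistaken for pumping. Level loam makes substantial runoff unlikely, and the cores constrain soil properties. The unirrigated comparison should catch a general satellite offset, but it cannot expose an error that occurs only under sprinklers.

The electricity check leaves the same gap. Correlation tests whether two series rise and fall together, regardless of scale. A retrieval that is 40% too high every week could correlate almost perfectly with electricity use in a district pumping exactly its licensed volume. Nor is the 25% margin protective, since nothing shows that the timing error is smaller.

I am confident that these checks cannot establish the volume, although the size and direction of the bias remain uncertain. The result would support the weekly pattern of pumping, but the 40% excess should not enter the budget as unlicensed extraction. I would ask the authors to rerun the retrieval with water applied during the actual sprinkler hours, and to check its total against electricity converted to volume using measured flow per kilowatt-hour at representative wells.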